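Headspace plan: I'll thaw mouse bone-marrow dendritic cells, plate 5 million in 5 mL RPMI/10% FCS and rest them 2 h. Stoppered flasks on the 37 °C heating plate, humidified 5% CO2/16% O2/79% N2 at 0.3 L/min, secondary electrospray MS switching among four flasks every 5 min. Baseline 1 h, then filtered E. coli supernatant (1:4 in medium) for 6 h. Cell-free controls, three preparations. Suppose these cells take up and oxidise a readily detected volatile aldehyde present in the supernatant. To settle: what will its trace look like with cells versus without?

Let's start with what the instrument sees. The signal follows the aldehyde leaving the liquid, which depends on its dissolved concentration. Adding supernatant supplies the same dose to both flasks. Gas flow then removes it from both, while the cells provide an extra sink in one. The resulting acid will be mostly ionised at medium pH, so we shouldn't expect a matching rise in its headspace signal.

Could we instead be watching the cells die? We have 37 °C, 5% CO2, ample oxygen, humidification and serum-containing medium, which are essentially incubator conditions. Thawing will cost some cells, but we would need extensive early death to abolish uptake or release enough aldehyde to reverse the difference. That is unlikely over seven hours. We should humidify at flask temperature, since roughly 126 litres of gas could otherwise evaporate an appreciable part of our 5 mL.

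We should also ask whether the flow strips the aldehyde before the cells can act. The headspace clears quickly, but the liquid is the reservoir. For a moderately water-soluble aldehyde in a shallow, unstirred layer, we would roughly expect depletion over tens of minutes to hours. That gives a million metabolically active cells per mL time to compete. A very volatile compound would leave a smaller, earlier gap, and since we revisit each flask only every 20 minutes, we should compare traces at matched times after addition.

So we expect both traces to rise when the supernatant goes in. The cell-free trace should then decline as the aldehyde is purged, while the trace with cells falls faster and lies below it, with a smaller total area and perhaps a lower first measured peak. Both may eventually converge on background. The uptake appears as that deficit relative to the cell-free supernatant control.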